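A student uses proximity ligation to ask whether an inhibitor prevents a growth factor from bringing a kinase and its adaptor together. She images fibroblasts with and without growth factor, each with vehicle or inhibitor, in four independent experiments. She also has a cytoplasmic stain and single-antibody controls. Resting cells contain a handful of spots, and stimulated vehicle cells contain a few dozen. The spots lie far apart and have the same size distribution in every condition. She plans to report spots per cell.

**1. Under what circumstances can a spot count miss a change in association?**

The risk arises when stimulation packs proteins into clusters, as store depletion does with STIM1 and Orai1. Spots may then enlarge while their number barely moves. Whether counts rise in such experiments varies among laboratories for reasons that have not been tested. Anyone studying clustering proteins should therefore compare count, area and intensity in their own positive and negative controls before settling on a readout.

**2. Does that concern change this student's plan?**

It does not. Her spots are sparse and their size is constant across conditions, so there is no enlargement for the count to overlook. Her vehicle controls also show that stimulation appears as additional spots. Spots per cell is the appropriate measure, and she should go ahead with it.

**3. How should she get from the images to an answer?**

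She first confirms that the samples being compared were stained together, amplified for the same time and imaged without saturation, with consistent plane selection and several pixels across each spot. She outlines cells using the cytoplasmic stain and subtracts background from the PLA channel.

Next, she uses the single-antibody controls to choose one threshold per experiment, checking that it keeps the spots in resting cells. She runs Fiji's Analyze Particles inside each outline, with a minimum size that excludes noise, and records every count, including zeros.

Within each experiment, she calculates the response as mean stimulated count minus mean resting count, separately for vehicle and inhibitor. She compares these responses across the four experiments and repeats the analysis at slightly different thresholds. A consistently smaller response with inhibitor supports reduced growth-factor-induced proximity, which she can then check against a functional measure of the pathway.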